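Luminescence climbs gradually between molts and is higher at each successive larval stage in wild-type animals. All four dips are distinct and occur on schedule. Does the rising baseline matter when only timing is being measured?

No, the rising baseline is normal and doesn't compromise your timing. Larger larvae contain more luciferase and take in more luciferin, so the signal grows with the animal. Molts are defined by the sharp fall when feeding stops and the recovery when it resumes, and with four distinct dips on schedule, your assay is working as it should.

The rise only matters if you call molts with one fixed threshold, because a late dip can be brighter than an early feeding period. I would plot the traces on a log scale, then divide each raw trace by its own moving average, using a window of about 12 hours. Calling a molt when the signal stays below roughly 75% of that average for several consecutive reads is a reasonable starting point. Check the calls by eye on a dozen wells, then keep the settings the same for every genotype.

If you later work with mutants that have very long or shallow dips, use the steepest fall and rise in the log signal instead, since these depend less on the averaging window. With either method, keep smoothing light so that the edges don't blur, and record for at least six hours beyond the last molt so that the moving average has data on both sides.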